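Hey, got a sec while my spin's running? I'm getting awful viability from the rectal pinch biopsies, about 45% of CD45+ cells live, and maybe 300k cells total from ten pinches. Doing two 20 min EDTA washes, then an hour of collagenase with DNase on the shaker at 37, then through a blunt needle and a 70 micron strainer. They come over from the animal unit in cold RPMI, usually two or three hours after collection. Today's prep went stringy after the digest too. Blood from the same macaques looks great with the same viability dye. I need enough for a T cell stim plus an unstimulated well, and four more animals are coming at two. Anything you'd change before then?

Yes, I'd shorten the wait and drop the EDTA washes. My best guess is that the delay plus 100 minutes of processing is killing cells, and the strings are their DNA. Leftover EDTA also inhibits both collagenase and DNase.

1. Ring the animal unit now and ask for each animal's biopsies as they come off, on ice in RPMI with 10% FBS. Ask for 15 to 20 pinches if the approved protocol allows.

2. Go straight to digestion unless you need the intraepithelial fraction separately. If you do, use one 15 minute EDTA wash, keep the supernatant and rinse the tissue twice in medium containing calcium and magnesium.

3. Digest in two rounds of 20 to 25 minutes with gentle shaking. Typical amounts are 0.5 to 1 mg/mL collagenase and 50 to 100 µg/mL DNase I, from a fresh aliquot that you haven't vortexed. Move the first round's cells into cold complete medium and give only the remaining tissue fresh enzyme.

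4. Limit the needle to a few slow passes through a 16 gauge, or use a wide-bore pipette. Rinse the strainer well and spin at 350 to 400 g. Skip Percoll, as you can't afford the losses.

For the prep that's spinning, resuspend in medium with 100 µg/mL DNase for 10 to 15 minutes at room temperature, then restrain and recount. Don't pull the strings out first, because they trap cells.

This afternoon, check viability in each digest round before pooling. A poor first round points to transport or the enzyme, so try another collagenase lot if fresh tissue does no better. A poor second round suggests overdigestion or shear.

Aim for 0.5 to 1 million live cells per well in a round-bottom 96-well plate, rested for a couple of hours. Around 100,000 to 200,000 can do for PMA/ionomycin, but is unreliable for rare antigen-specific responses. If you're short, keep the unstimulated well and one stimulus, or just phenotype that animal.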